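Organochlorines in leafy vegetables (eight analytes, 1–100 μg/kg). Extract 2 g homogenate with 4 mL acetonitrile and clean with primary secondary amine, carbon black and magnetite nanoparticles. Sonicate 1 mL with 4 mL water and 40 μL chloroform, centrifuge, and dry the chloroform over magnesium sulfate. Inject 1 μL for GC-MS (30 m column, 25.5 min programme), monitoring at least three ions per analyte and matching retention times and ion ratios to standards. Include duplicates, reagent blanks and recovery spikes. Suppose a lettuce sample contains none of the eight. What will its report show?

Let's start with what this kind of extraction was built for. Acetonitrile extraction with dispersive clean-up was developed on fruit and vegetables, and it relies on a wet, low-fat sample whose main interferences are sugars, acids and pigments. Lettuce is about 95% water with very little fat, so it fits well. The amine removes acids and some sugars, carbon removes pigments, and remaining polar material mostly stays in the water when we extract into chloroform.

We might still worry that waxes, sterols and phytol-related compounds survive, concentrate in the chloroform and overlap the pesticide peaks. Some will survive, and we may see them in the chromatogram. To become a false result, though, one must elute at the right time and give all three ions in the right proportions. Organochlorines give distinctive fragments and chlorine isotope patterns that plant lipids are very unlikely to reproduce. A shared ion could raise the baseline or spoil the ratio for a real trace residue, but this sample has no residue to distort.

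Could we introduce the real compounds through carryover or contaminated reagents? Those would pass the identity criteria, and roughly 1% carryover from the top standard would reach the bottom of our range. A properly rinsed injector normally carries over far less, and our reagent blanks and duplicates are there to expose contamination. Meanwhile, the recovery spikes tell us whether the small chloroform drop and its drying step delivered the analytes, so an empty trace is meaningful.

With clean blanks and acceptable recoveries, we should report all eight as not detected, each against its stated detection or reporting limit. Any lettuce peaks will fail the identification criteria and will not be reported as pesticides.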